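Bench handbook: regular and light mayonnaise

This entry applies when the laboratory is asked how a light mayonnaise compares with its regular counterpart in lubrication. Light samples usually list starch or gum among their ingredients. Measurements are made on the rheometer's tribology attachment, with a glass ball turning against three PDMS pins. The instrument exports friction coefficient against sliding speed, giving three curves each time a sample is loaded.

1. **Standardize every loading.** Use 37 °C, 1 N and three ascending logarithmic sweeps, each preceded by a five-minute rest, because friction depends on the sample's history.

2. **Keep sweep 1.** It alone captures nearly unworked mayonnaise. Light products can lose more friction afterward, so rejecting it as running-in can make unequal products look alike.

3. **Average across fresh loadings by sweep number.** At each speed, calculate separate means and standard deviations for first, second and third sweeps, because they measure different material states. Recipe claims require independent batches.

4. **Compare products on one plot per sweep.** Use a logarithmic speed axis and retain low speeds, where the boundary peak can distinguish formulations.

5. **Report (μ₁ − μ₃)/μ₁ at the peak for each loading.** This shows how strongly working affects each product.

6. **Clean and reuse one pin set within a batch.** High friction returning on reloading rules out permanent wear as the explanation. A drop limited to new pins suggests conditioning.

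7. **Justify exceptions.** To avoid concealing real changes, omit sweep 1 only for conditioning alone, and combine sweeps only when every product's sweeps agree within replicate scatter.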